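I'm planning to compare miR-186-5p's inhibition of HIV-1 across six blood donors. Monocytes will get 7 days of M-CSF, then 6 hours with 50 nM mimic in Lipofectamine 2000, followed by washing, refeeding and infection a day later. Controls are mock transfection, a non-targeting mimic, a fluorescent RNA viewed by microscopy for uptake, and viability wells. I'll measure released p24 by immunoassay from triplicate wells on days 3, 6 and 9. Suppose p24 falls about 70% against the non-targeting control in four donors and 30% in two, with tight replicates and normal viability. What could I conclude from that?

The obvious reading is that miR-186-5p inhibits HIV-1 in all six donors, and that two donors are intrinsically less responsive to it.

That second claim requires each culture to have received a similar working dose. Primary macrophages are difficult to transfect, and delivery can vary considerably between preparations. If the mimic cut virus output by 90% in every cell it reached, reaching roughly 80% of cells in four donors and 35% in two would produce your result with identical sensitivity.

Your controls would not exclude this. Macrophages readily take lipid complexes into endosomes, so they can look brightly fluorescent while little RNA reaches the cytoplasm. Triplicate wells share the same cell preparation and would agree even if delivery were poor. The non-targeting mimic and viability wells address nonspecific effects and toxicity, but neither measures the active dose.

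Add parallel wells for each donor with a validated siRNA against a housekeeping transcript, and measure knockdown at the time of infection. Ideally, also titrate the mimic and repeat with a second blood draw. Weak knockdown in the same two donors would point to delivery, whereas equal knockdown with reproducibly weaker inhibition would support a biological difference in response.

As planned, you could conclude that the mimic lowers p24 release in all six donors' macrophages, but you could not attribute the 70% versus 30% split to their sensitivity to miR-186-5p.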